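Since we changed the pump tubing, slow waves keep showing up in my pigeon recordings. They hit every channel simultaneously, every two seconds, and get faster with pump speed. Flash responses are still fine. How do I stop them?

This is almost certainly pulsation from the pump, and your retina is probably fine. The new tubing may have a different bore or stiffness, so each roller now moves the bath level or generates a small electrical pulse that all channels see through the shared reference. Stopping the pump for ten seconds should abolish the waves.

I'd try these in order, using a saline bath to save tissue:

1. Check the tubing against the old bore, wall thickness and material, and go back to the old type if you have it. Reset the clamp just tight enough to give steady delivery, then measure the flow, since the same speed may now deliver a different volume.
2. Put a drip chamber between the pump and the bath. The air gap breaks the electrical path and the trapped air absorbs pressure pulses, so it treats both main causes. Keep it upstream of the heater.
3. Watch the reflection on the bath surface. If it rises and falls with the waves, adjust the outlet to skim continuously, using a bevelled tip and suction slightly faster than the inflow. Keep the reference fully submerged, firmly fixed and away from both ports.
4. If the surface is still but the waves remain, suspect static from the rollers. Ground the fluid through a short stainless steel tube in the inflow, connected to the amplifier ground, and do the same on the outflow if it also runs through the pump.
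5. Clear any bubbles, tape down the lines so they can't tug the chamber, and rechloride or replace a worn silver reference.

If they persist, switch to gravity feed with vacuum removal, which takes the pump out altogether.

Your existing recordings should be usable. A 200 to 300 Hz high-pass filter removes a 0.5 Hz wave for spike analysis, provided the amplifier didn't saturate. Do check that firing isn't locked to the pump cycle, since that would suggest the tissue itself is moving.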